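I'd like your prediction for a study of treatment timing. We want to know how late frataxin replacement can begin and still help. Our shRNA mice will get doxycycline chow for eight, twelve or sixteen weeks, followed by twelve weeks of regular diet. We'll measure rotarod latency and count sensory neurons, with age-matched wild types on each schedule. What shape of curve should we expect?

In every cohort, the day your treatment begins is also the day a long drug exposure ends. If an agent aggravates the very defect it is used to create, animals can rally when it goes, even after the missing protein has lost its chance to help. Controls without the defect have nothing to rally from.

Doxycycline slows translation in mitochondria, which are already struggling in your knockdowns. I'd expect less recovery at later times if neurons are being lost, although I can't predict where the decline begins. But the curve may be lifted by drug relief, making the window for replacement seem longer than it is. That explanation is tentative, and experience across labs is inconsistent, so build in a test.

Define the window by supplying frataxin while the mice stay on doxycycline. At each starting time, randomize animals of similar performance to empty AAV or one carrying a cDNA that the shRNA cannot recognize. Choose the dose in a pilot, aiming near normal in nervous tissue while avoiding cardiac overexpression, which can be lethal. Retain your diet-switch cohorts for comparison, and measure tissue protein early as well as at twelve weeks. If late cohorts improve only after withdrawal, examine vector delivery, toxicity and neuron counts, and don't yet count those times as within frataxin's window.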